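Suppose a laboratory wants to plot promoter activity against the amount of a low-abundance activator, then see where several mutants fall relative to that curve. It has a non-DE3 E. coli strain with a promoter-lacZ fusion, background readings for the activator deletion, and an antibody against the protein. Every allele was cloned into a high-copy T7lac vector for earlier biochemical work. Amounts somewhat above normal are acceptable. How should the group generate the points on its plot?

Most people would first move every allele behind a host promoter, expecting the T7lac clones to give nothing or a constant leak. That takes about a week, and tracing the origin of the signal shows why it may be unnecessary.

The reporter responds to activator molecules, of which a cell may normally have only hundreds. Production far too weak for purification can therefore be ample, especially from many plasmid copies. That production can also increase with IPTG in the absence of T7 polymerase, possibly because host polymerase transcribes through the operator once LacI lets go. The mechanism is unverified and the generality uncertain, so the method must test itself.

1. Since the present clones may suffice, introduce them directly into the deletion strain. It must lack functional native lacZ, or IPTG will induce unrelated β-galactosidase.
2. Since the useful range may lie at very low doses, use 0, 3, 5, 10 and 15 µM IPTG, then 100 and 1000 µM to look higher.
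3. Since dose does not predict amount, harvest at OD600 0.6 and immunoblot, normalizing to total protein. Include wild-type cells as the native reference. Even the uninduced culture may exceed them.
4. Since mutations can alter expression, blot each allele and choose doses giving equal protein. Changes near the start of the gene can abolish detectable expression. If matching is impossible, restrict comparisons to alleles of similar abundance.
5. Since IPTG could affect the readout independently, assay empty vector at every dose used. Plot reporter activity against measured protein, with empty vector supplying the zero point.

The same reasoning sets the limits. A blot averages over cells, so it says nothing about uniformity. A missing or unchanging band means that a host-recognized promoter is needed after all. Covering native levels and below, or switching expression fully off, requires a tightly regulated low-copy or chromosomal construct.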